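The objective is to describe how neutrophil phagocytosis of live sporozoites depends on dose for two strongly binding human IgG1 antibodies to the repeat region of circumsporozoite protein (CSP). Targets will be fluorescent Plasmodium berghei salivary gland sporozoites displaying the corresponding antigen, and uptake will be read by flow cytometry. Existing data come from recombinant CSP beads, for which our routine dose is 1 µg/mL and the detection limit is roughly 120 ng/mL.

Live sporozoites can be readily phagocytosed at anti-CSP concentrations too low to produce any bead signal. Reusing our bead doses would probably overshoot the transition and could add direct killing. We will instead test six fivefold dilutions from 125 to 0.04 ng/mL.

Wells of 10,000 parasites will be opsonized at 37°C for 25 minutes, centrifuged with as many neutrophils, and incubated for 25 minutes again. Parasite source will stay constant. Because depletion is possible, we will also fix volume and count, and report IgG molecules per parasite as 4 × 10⁶ × ng/mL × µL ÷ parasite count.

Uptake will be analyzed against antibody-free wells, with an N297G control testing Fc dependence. Surplus parasites will go to anti-human IgG staining and a neutrophil-free viability test at 125 ng/mL.

Little evidence locates the live midpoint, so the first run is exploratory. Consistently high uptake will trigger lower doses, and a continuing rise at the top will trigger higher ones with viability monitoring. We will estimate EC50 only after resampling closely around the midpoint.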